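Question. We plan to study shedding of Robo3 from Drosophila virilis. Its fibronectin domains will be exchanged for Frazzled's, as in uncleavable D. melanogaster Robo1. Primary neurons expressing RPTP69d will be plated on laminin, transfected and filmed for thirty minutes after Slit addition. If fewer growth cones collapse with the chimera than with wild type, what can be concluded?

Model answer. A modification known for one effect is being assumed harmless in every other respect. Because biological parts are reused, removing one can interrupt several processes, making the chosen process seem more necessary than it is. In rodent malaria parasites, a deletion used to cause male sterility also becomes underrepresented in mosquitoes, possibly through an additional developmental defect.

Here the additional defect could be lost help from RPTP69d, leaving less receptor available to sense Slit. Reduced collapse would then masquerade as a need for shedding.

With D. melanogaster Robo3 in cultured cells, this swap abolishes detectable RPTP69d binding and the accompanying surface increase, without changing cleavage. Suspect the same in D. virilis, and conclude only that the exchange impairs function. To test shedding, map the cut with a doubly tagged receptor and make small changes nearby. Use only variants that show reduced cleavage, bind Slit and RPTP69d like wild type, and match its surface response to RPTP69d.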